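Glance at a micrograph full of paired shells, and you might decide that a plant geminivirus mutant assembles normally. Proper particles are indeed two fused shells. But mutants that can't make the junction still give pairs, probably tethered by DNA, so counting pairs hides the defect. You have to look for a straight seam across the full width.

The general difficulty is that different things can share a silhouette, and whichever one you were seeking gets credited with them all.

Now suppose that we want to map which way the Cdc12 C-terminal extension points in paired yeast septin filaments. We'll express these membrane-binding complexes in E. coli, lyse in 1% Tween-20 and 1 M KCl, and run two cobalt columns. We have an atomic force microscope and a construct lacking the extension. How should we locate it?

Any map drawn from bumps assigns identity by shape, and will include whatever else makes a bump. Our fused particle is the extension, and our tethered pair may be bacterial lipid. Septins can apparently carry it through this whole purification, displaying clusters every 32 nm, although the evidence is only from imaging and deletions. We could end up mapping cargo as protein. The deletion won't rescue us, since removing a domain also removes whatever it holds.

With no seam to inspect, we need chemistry. Extract each construct and a buffer blank with chloroform and methanol, and look for bacterial phospholipids and residual detergent by mass spectrometry. If lipid is present, try washing the immobilized protein with CHAPS before tag cleavage. Remove the detergent, recheck lipid content and complex integrity, and image again. Assign a bump to the extension only when sensitive lipid assays are negative and its volume is fixed near 1.2 nm³ per kDa, allowing for tip broadening.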